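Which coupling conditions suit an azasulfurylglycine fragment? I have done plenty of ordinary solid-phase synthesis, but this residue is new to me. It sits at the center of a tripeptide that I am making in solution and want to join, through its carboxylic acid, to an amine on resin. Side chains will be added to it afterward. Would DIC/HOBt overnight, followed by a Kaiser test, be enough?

Those reagents work, provided you first mask the hydrazide NH next to sulfur. With that hydrogen present, the activated fragment can split, and most chains may gain one residue instead of three. They still become Kaiser-negative. Leaving out base is no remedy, since DIC can also cyclize such fragments to sulfahydantoins.

Build the tripeptide as its tert-butyl ester with N-terminal Alloc, which withstands the later piperidine and alkylation steps. Stir it with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, allowing an hour at 0 °C and 18 hours at room temperature. After chromatography, release the acid with 1:1 TFA/dichloromethane for 1.5 hours.

Couple for 18 hours in DMF with 1.25 equivalents each of acid, DIC and HOBt. Cap with acetic anhydride before removing Fmoc with 20% piperidine/DMF, twice for 30 minutes. Then alkylate for 18 hours in DMF using 3 equivalents each of arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide.

The splitting is documented in only one peptide family, so judge your own coupling by LC-MS of a cleaved sample.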